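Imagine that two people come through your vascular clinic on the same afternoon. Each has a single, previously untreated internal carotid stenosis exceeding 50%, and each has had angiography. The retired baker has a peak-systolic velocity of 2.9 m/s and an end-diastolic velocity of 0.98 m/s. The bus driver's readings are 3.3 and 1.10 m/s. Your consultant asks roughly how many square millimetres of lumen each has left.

Most of you would give the driver the smaller lumen. But first you need the lesion lengths. Despite what resistance arguments suggest, longer carotid stenoses show higher velocities for the same area, so speed alone makes them seem too tight.

Start by recording the highest peak-systolic and end-diastolic velocities, PSV and EDV, in metres per second.

Next comes the step that matters most. Measure the length L in millimetres, in diastole, on the view where the lesion looks longest. Include all of the narrowing, even its mild shoulders. Suppose you get 11 mm for the baker and 25 mm for the driver.

Now calculate area twice, as 0.31 × L/(PSV − 2.02) and as 0.12 × L/(EDV − 0.63). Both formulas give about 4 mm² for the baker and 6 mm² for the driver. The slower jet probably belongs to the tighter artery.

Then inspect your answers. Remeasure if the two estimates disagree markedly, and reject any area larger than the normal distal lumen. The formulas need PSV above 2.02 and EDV above 0.63, which rules out a quarter or more of lesions, and they are unstable near those limits. Flag anything shorter than about 7 mm, where length has no apparent effect.

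Laboratories have had mixed results, so check this locally. Take lengths from angiography, since intravascular probes slide with the heartbeat. Take areas from intravascular ultrasound or densitometry, since assuming a circle from the diameter can roughly halve them. Refit velocity against length over area and retest the cutoff. In held-out patients, confirm that you beat velocity alone and that errors no longer drift with length. Duplex lengths are unvalidated, so compare observers if you use them.

Finally, these rough estimates should never decide treatment alone. They are not established for stents, near-occlusion, heavy calcification, other arteries, or contralateral stenosis of 50% or more.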